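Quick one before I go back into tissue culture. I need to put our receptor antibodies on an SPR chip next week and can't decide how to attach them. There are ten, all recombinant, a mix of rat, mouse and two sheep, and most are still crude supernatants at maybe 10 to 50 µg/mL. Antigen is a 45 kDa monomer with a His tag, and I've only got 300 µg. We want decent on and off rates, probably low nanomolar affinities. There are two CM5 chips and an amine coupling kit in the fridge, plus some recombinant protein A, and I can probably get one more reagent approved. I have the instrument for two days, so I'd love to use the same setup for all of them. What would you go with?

I'd buy recombinant protein G, amine couple it to a CM5 chip and capture each antibody straight from its supernatant, with antigen as the analyte. Protein A is poor for most rat IgG, sheep IgG and mouse IgG1, whereas protein G gives you a good chance of covering all ten. Flowing the monomer also avoids avidity.

Couple about 1,000 to 2,000 RU on both reference and active cells, starting with 20 to 50 µg/mL in 10 mM acetate at pH 4 to 4.5. Run in HBS-EP+. Filter the supernatants, dilute to 1 to 5 µg/mL and capture about 100 to 150 RU on the active cell only, giving an Rmax of roughly 60 to 90 RU at most.

Use single-cycle kinetics with 1.2, 3.7, 11, 33 and 100 nM antigen at 30 to 50 µL/min, with 120 to 180 second injections and a 10 to 15 minute final dissociation. Regenerate with 10 mM glycine pH 1.5 to 2 for 30 to 60 seconds. Include a matching capture cycle with buffer injections for every antibody, so you can subtract drift before fitting a 1:1 model. Since 100 nM is only 4.5 µg/mL, the whole panel in duplicate should take well under 100 µg.

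Spend the first morning coupling and checking that each antibody stays captured, then run kinetics overnight and keep day two for repeats. Rat IgG1, rat IgG2b and mouse IgG1 are the likeliest to leak off. For those, use the second chip to amine couple the antibody directly, after a small protein G cleanup and exchange into amine-free buffer. If all ten were recloned onto one species' Fc, buy the matching anti-Fc capture antibody instead, as it holds more stably. I'd avoid anti-His capture, because bivalent antibody in solution would give misleadingly slow off rates.

While you're in tissue culture, check whether the supernatants contain FBS. Protein G captures bovine IgG too, so harvest serum-free if you can, and save some mock supernatant as a control.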